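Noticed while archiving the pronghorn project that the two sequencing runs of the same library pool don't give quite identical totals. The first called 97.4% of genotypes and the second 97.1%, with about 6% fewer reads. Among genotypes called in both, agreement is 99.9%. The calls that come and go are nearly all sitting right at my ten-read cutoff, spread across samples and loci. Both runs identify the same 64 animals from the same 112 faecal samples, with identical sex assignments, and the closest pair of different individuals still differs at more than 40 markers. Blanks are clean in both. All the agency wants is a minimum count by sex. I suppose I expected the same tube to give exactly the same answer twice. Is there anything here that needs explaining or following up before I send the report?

Nothing needs following up, so send the report. Each run samples molecules from the pool at random, so a genotype with eleven reads one time may get nine the next. With 6% fewer reads, a few more fall below your cutoff, which explains the 0.3 percentage point drop.

The count is secure against that variation: both runs give the same animals and sexes, the blanks are clean, and a gap of more than 40 markers leaves no borderline identities.

Report a minimum of 64 animals with the breakdown by sex, and note which run you used. For the methods, you could add: "Two sequencing runs of the same library pool agreed at 99.9% of genotypes called in both and gave identical individual and sex assignments."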